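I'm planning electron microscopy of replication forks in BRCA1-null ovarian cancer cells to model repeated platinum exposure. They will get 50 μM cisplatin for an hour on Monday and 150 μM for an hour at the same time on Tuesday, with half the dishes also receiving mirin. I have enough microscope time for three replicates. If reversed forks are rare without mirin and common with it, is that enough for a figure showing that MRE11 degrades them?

**Best answer:** Run DNA fibers with and without mirin on that same two-day schedule before you interpret the counts. In pre-dosed BRCA1-null ovarian cancer cells, mirin brings reversed forks back even though fiber tracts are intact without it. You can therefore get your rescue with no detectable degradation.

1. Give the fiber dishes Monday's dose too. This matters most, because a single dose does shorten tracts and would give you false reassurance.
2. On Tuesday, label with 20 μM IdU for 20 minutes, then with 200 μM CldU plus 150 μM cisplatin for 1 hour.
3. Match mirin exposure between the assays. One option is 50 μM for 4 hours, with cisplatin in the last hour.
4. Measure IdU tracts on at least 150–200 two-color fibers per condition, including an unchallenged reference.
5. Score your micrographs for single-stranded gaps on the daughter arms, leaving out the junction. Expect mirin to cut the fraction of forks with visible gaps by more than half.

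Why would reversed forks be rare when tracts are intact? My best guess is that fewer form, since pre-dosing also lowers reversal in BRCA1-proficient osteosarcoma cells. Does mirin then steer forks away from repriming and into reversal? It could, although it might instead stop resection too short for fibers to register while separately keeping gaps too small to see.

If your tracts are intact, first try scoring reversal with and without mirin in identically treated BRCA-proficient cells, including a control that skips Monday's dose. Low reversal that rises with mirin supports redirection. High reversal that stays put settles nothing, as pre-dosing induces little or none of the repriming enzyme PRIMPOL in proficient cells.

Put degradation in the figure title only if tracts shorten and mirin prevents it. Otherwise, title it "Fork reversal is mirin-sensitive after repeated cisplatin."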